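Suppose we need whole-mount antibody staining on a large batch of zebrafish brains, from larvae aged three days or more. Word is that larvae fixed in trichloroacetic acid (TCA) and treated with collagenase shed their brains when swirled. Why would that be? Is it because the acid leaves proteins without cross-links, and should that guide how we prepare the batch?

The larvae can indeed disintegrate, freeing intact brains. Nobody knows why, though absent cross-links may ease digestion.

1. Start with ten spares, because yield is unestablished.
2. Anesthetize, then preserve overnight at 4°C in 2% TCA in PBST (phosphate-buffered saline, PBS, containing 1% Triton X-100).
3. Wash, then loosen tissue with 1 mg/mL collagenase in PBS for 10–20 minutes.
4. Rinse when breakup begins, to halt digestion, and swirl gently.
5. Count and stain brains beside hand-dissected siblings, since TCA may spoil some antigens.
6. Scale up if recovery, anatomy and signal suffice. Otherwise, dissect.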